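Fly physiologists might reasonably assume that a larva which moults on cholesterol has had its hormone production restored. But a broadly weakened pathway can manage that one moult, probably on residual enzyme activity, and still leave the animal stalled.

Liver researchers can be similarly misled by staining for the enzyme that makes carbon tetrachloride harmful. Mice lacking endothelial Wnt secretion retain some stained cells yet can escape detectable injury, possibly by activating too little. In each case, a partial sign promises an outcome that never arrives. Keep this in mind for bookings like the following.

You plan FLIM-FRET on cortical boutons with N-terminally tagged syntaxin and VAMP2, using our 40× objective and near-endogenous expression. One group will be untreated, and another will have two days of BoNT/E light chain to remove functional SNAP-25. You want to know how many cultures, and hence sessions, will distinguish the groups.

Your estimate depends on how closely the readout follows function. Pairwise proximity, like one moult or a positive stain, can be achieved by a system that cannot complete its task. Assume that it ends when release does, and you will overestimate the contrast and book too little time.

Cleavage nearly eliminates post-fusion complexes and shaft FRET, but the other two SNAREs stay associated in boutons, probably as binary complexes at the active zone. Plan for a fall from about 34% to about 16%. That is roughly half the effect of a fall to zero, and needs nearly four times the replicates at equal variance.

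Book a pilot first. Untreated bouton minus adjacent shaft, plus several points, gives a rough forecast of your silenced value. Check it against a treated coverslip, and size the experiment on the measured gap.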